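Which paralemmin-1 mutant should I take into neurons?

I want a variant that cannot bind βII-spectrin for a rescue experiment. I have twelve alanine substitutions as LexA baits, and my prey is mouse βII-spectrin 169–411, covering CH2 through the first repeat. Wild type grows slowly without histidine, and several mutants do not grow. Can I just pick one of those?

Picking now could give you a "nonbinder" that still binds. Your wild type is barely above the detection threshold, so even a mild defect would abolish growth.

The likely reason is your prey. Although it lacks CH1, it retains the first helix of CH2, which suppresses this interaction. Reclone it as 185–411, deliberately starting inside the domain. Losing those sixteen residues can turn a marginal signal into a strong one, giving you room to separate mild defects from severe ones.

Retest wild type and every mutant against both preys at 0, 1, 2, 5 and 10 mM 3-aminotriazole, then in larger steps to 200 mM. Include empty vectors, and an equivalently truncated paralogue to check for stickiness. Choose a normally expressed mutant that stays at background with 185–411 while wild type grows strongly. Tolerance ranks the variants but does not measure affinity.

Interpret the rescue separately. Masking is an inferred mechanism, and a variant that fails to bind in yeast may still work in neurons.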